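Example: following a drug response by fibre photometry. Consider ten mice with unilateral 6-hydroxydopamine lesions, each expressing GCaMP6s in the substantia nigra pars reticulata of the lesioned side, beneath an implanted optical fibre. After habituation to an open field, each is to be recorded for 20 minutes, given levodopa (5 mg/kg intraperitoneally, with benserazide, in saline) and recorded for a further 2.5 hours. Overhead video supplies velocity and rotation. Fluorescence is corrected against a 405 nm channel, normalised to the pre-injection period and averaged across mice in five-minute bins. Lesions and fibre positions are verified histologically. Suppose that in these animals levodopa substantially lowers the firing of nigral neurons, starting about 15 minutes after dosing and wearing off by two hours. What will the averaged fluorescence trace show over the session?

I start with what the fibre collects, which is a pooled calcium signal from nigral neurons. These cells fire tonically, so their baseline fluorescence already reflects ongoing spiking and has room to fall. GCaMP6s is too slow to resolve their spikes, but it suits a change lasting tens of minutes. High firing rates could compress its response, although hiding a substantial slowing would require it to stay nearly saturated throughout. I think that is unlikely, given how little calcium each brief spike admits.

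Could the injection itself mislead me? Handling will rouse the mice and may disturb the signal, but that should settle within roughly five to ten minutes, affecting the first bin or two. It would have to start late and last over an hour to imitate this drug response. Levodopa will also bring on sustained rotation, but the 405 nm channel should remove much of the resulting motion artefact, and what remains should largely average out across five-minute bins.

I take drift a little more seriously, since the session lasts nearly three hours. Bleaching need not be identical in the two channels, so some slope may survive correction. At ordinary low excitation powers, though, I would expect a gradual, one-way change. That could leave the final baseline slightly off, but it would hardly erase a trough that develops after dosing and then reverses.

So I expect the averaged trace to sit at baseline for the first 20 minutes, perhaps show a brief blip at injection, and begin falling about 15 minutes after dosing. It should stay clearly below baseline, probably lowest at roughly 30 to 80 minutes, then recover by about two hours and remain near baseline for the last half hour. The dip should broadly mirror the rise in contralateral rotation, although its percentage depth will not equal the percentage fall in firing.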